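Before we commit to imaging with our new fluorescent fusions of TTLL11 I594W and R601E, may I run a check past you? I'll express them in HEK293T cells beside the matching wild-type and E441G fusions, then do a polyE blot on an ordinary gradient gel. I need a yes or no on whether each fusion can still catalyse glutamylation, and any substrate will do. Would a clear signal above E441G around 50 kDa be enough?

It would, and your ordinary gel is fine for this.

These two mutants do call for extra care when someone wants their activity on tubulin. In HEK293T cells they modify tubulin poorly, yet an unidentified polyE band between α and β persists, so a pooled measurement flatters them. For that purpose, the subunits have to be located independently and the middle band excluded.

You have said that any substrate will do. A polyE signal that rises with a mutant fusion and stays at background with the dead fusion is evidence of catalysis. That holds whether the chains are on α, β, a minor tubulin form or another protein entirely, so separating the bands would not alter a positive answer.

Load equal amounts of lysate, and blot for the fluorescent tag to confirm full-length fusions at comparable levels. Use wild type to show that detection worked and E441G to set the baseline. Measure the whole region at an unsaturated exposure, and record each fusion that reproducibly exceeds that baseline as catalytically active.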